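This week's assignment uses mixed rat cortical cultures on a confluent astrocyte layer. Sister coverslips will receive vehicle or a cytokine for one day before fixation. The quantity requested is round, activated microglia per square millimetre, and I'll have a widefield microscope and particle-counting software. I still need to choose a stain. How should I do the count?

My first thought is isolectin IB4, but that puts one probe on a population of mixed forms. Any form it recognises weakly can vanish from the tally. With IB4 in these cultures, that means ramified microglia fading into the astrocyte background, which shortchanges untreated totals. A total would have to come from Iba1 or CD11b.

Those cells may well fade on my coverslips too. However, I'm counting round cells per unit area, so ramified cells belong in neither my numerator nor my denominator. Missing them can't change the answer.

IB4 suits this job. I'll apply FITC-IB4 in calcium-containing buffer, image at least ten random fields per culture, and set size and intensity limits against hand-scored, coded images. Holding those constant, I'll report the density of round, IB4-bright cells.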